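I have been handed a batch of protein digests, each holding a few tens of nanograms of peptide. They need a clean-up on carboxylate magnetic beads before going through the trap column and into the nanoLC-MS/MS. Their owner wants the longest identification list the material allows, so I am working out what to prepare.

Scarce peptides go missing during bead clean-up, probably by sticking to surfaces. I can more than compensate by first adding 0.01–0.1% polyethylene glycol, blended equally from PEG 200, 400, 600, 3000, 4000 and 8000. SDS would be the wrong carrier, since smaller samples tolerate less of it. Although 250 ng copes with 5%, just 1% would leave me roughly a quarter of my identifications at 10 ng. Support for PEG is still narrow, so I will try both ends of that range, and no additive, against unprocessed clean digest.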